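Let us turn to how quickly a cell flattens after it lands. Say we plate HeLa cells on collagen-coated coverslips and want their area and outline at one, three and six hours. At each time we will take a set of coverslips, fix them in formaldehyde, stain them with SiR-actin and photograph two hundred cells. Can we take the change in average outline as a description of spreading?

Yes, we can. You will remember that SiR-actin causes trouble when HeLa cells are alive in it. They bleb and develop bright actin aggregates within six hours, even at a low dose, and sooner if verapamil is present. That is why we choose SiR-XActin when we film living cells.

Now look at the order of events here. The cells land, they spread, we fix them, and only then do they meet the stain. Those six hours of spreading contain no probe at all. Whatever the mechanism by which SiR-actin disturbs a living cortex, a fixed cell cannot respond by pushing out a bleb or changing its pace. In fixed cells, SiR-actin stains without those accumulations.

Would we gain anything by switching? We would not, since SiR-XActin is dimmer in fixed cells at 500 nM and washes out quickly. So we stain the coverslips with SiR-actin as usual, trace the outlines, and plot mean area against time as our spreading curve.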